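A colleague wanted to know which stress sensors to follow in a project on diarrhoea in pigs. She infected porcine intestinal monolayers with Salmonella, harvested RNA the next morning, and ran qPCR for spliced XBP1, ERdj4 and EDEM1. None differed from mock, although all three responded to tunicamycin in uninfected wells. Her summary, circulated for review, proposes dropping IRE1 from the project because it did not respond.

Measure IRE1 phosphorylation, beginning an hour after infection, before dropping this sensor. For now, its status is undetermined.

Making spliced XBP1 takes both cleavage by IRE1 and ligation by RTCB. Infection can lower RTCB, and phosphorylated IRE1 can activate JNK through TRAF2 without using its RNase. All three qPCRs could therefore miss a working sensor, since ERdj4 and EDEM1 themselves depend on spliced XBP1. The tunicamycin wells show only that uninfected cells can splice.

I suggest repeating the experiment as follows.

1. Harvest infected and mock monolayers at 1, 4, 8 and 20–24 hours. Take RNA, and prepare protein with phosphatase inhibitors. Phosphorylation may fade after an early peak, and BiP is too late and nonspecific to stand in for it.
2. Blot total IRE1 and the site corresponding to human phospho-Ser724, confirming the pig band by knockdown. Calculate (infected phospho/total) ÷ (time-matched mock phospho/total), and base the cutoff on replicate variation.
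3. Measure RTCB protein, phospho/total JNK and splicing from the same harvests.
4. Because JNK has other activators, compare independent IRE1 siRNAs, 0.5 µM KIRA6 and 25 µM 4µ8C. A response lost with knockdown and KIRA6 but spared by the RNase inhibitor 4µ8C supports kinase signalling. KIRA6 cannot settle this alone, as it also suppresses the RNase and has other targets.
5. If phosphorylation and splicing conflict, consider giving infected wells tunicamycin to test their splicing capacity, and sorting infected cells from bystanders.

At each time, call IRE1 active if phosphorylation rises reproducibly, ideally with IRE1-dependent signalling. Score the RNase separately, as active if IRE1-dependent splicing rises. If neither changes and the controls work, report no detectable activation.

Findings differ among laboratories, and RTCB loss remains an unproven explanation, so let these measurements decide whether the mismatch occurs in your monolayers.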